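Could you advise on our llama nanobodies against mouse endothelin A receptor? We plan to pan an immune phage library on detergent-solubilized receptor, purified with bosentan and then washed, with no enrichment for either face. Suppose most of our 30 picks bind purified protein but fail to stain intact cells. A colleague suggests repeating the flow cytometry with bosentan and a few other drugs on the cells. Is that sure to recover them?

Stain every clone with no ligand, bosentan itself, two other antagonists and endothelin-1 before you discard any. But no, recovery is not assured.

Without those wells, an extracellular clone that needs a drug would look useless or intracellular. That happens with human angiotensin II type 1 receptor purified with losartan, among synthetic clones enriched for extracellular binding and agonist competition. For you it is only a risk. You lack that enrichment, and your pocket may not fit both drug and nanobody loop, so you might gain nothing.

Preincubate cells with 10 µM ligand in 50 µL for 30 minutes at 4 °C. Add nanobody to 250 nM in a final 100 µL for one hour, and keep 5 µM ligand through washing and resuspension. Gate on receptor expression and compare with ligand-matched, receptor-negative cells. Include both extra antagonists, since a clone can need a drug it never encountered.

For persistent negatives, check ligand saturation and a known binder, then try more nanobody, a bivalent format or permeabilization. Titrate any specific binder with and without ligand, and leave the others unassigned.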